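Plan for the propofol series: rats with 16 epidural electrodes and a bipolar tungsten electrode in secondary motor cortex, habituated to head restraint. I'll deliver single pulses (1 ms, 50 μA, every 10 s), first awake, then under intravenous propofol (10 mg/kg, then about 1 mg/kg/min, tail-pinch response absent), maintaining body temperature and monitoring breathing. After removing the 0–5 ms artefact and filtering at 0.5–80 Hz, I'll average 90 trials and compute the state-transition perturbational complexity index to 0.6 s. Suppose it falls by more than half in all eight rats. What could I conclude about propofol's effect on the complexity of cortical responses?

I could conclude that propofol, at this anaesthetic dose, markedly reduces the spatiotemporal complexity of the cortical response to secondary motor cortex stimulation. Each rat is its own control, with the same electrodes, stimulus and analysis, and eight falls out of eight gives a two-sided sign-test p of about 0.008. A lower index means fewer response components, fewer state transitions above baseline, or both, as expected if a prolonged, varied response becomes a brief, stereotyped one.

The awake recording always comes first, so could time or repeated stimulation explain the fall? That would require the response to deteriorate drastically between two 15-minute blocks. Single 50 μA pulses 10 s apart should cause little fatigue or plasticity, and the rats are already habituated to restraint, so drift is very unlikely to halve the index in every animal. Maintaining temperature and monitoring breathing also guard against cooling and respiratory depression as explanations.

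I'll report the paired values and mean reduction with its confidence interval, as a loss of evoked cortical complexity under propofol anaesthesia.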